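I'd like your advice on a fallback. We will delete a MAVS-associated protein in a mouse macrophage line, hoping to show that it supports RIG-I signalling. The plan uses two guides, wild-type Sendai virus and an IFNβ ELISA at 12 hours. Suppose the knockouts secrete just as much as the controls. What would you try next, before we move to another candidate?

I would first ask whether that pairing of stimulus and readout could have shown a partial role. Where signals travel by several routes, one output can stay level after a real contributor is removed, and fall only when the system is challenged differently.

Moving on could thus cost you a true hit. Fibroblasts lacking TRAF6 give a full interferon response to wild-type Sendai despite impaired RIG-I signalling, conceivably because viral antagonists obscure the difference. For macrophages, treat this as a possibility to test.

Start cheaply, with IL-6 in the leftover supernatants, and pursue any decrease with IκBα transcripts to assess NF-κB. Next, set established C- or V-deficient Sendai against wild type, keeping dose and time identical, and add an unrelated stimulus such as transfected in vitro-transcribed double-stranded RNA. Alongside interferon and IRF3 dimers, measure the IRF7-dependent, non-α4 IFNα transcripts early and late. Wherever the knockouts fall short, put the protein back and look for recovery.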